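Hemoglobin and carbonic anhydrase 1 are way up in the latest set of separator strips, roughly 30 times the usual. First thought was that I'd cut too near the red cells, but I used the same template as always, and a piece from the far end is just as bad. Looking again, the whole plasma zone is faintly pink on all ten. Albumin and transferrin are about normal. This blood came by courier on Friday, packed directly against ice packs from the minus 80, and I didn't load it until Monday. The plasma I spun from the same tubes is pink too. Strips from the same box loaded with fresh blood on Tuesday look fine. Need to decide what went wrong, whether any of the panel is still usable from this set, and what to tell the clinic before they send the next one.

The blood hemolyzed in the tubes, most likely because it froze against the minus 80 packs, with the weekend wait adding to it. The pink spun plasma shows that the damage came before loading, and Tuesday's strips clear the box. Your cutting is fine. Free hemoglobin and carbonic anhydrase 1 travel with the plasma, so recutting won't help.

Part of the panel is probably usable. Normal albumin and transferrin are encouraging for abundant plasma proteins, though they don't vouch for the others. Drop anything enriched in red cells, such as peroxiredoxin 2, catalase and LDH. Treat haptoglobin and hemopexin as suspect because they bind hemoglobin and heme, and likewise complement, coagulation, platelet and white cell proteins after three days in the tube. Don't normalize to total protein or total signal, since hemoglobin now contributes to both.

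To decide on the rest, split fresh blood from two or three donors. Load one portion immediately, hold another for three days as these were held, and freeze and thaw a little to spike into a third before the same hold, aiming for the hemoglobin level you saw. Keep the proteins that stay within your usual tolerance, say 15 to 20%, and flag all ten samples as hemolyzed. If the key analytes fail, ask for redraws.

Tell the clinic: "The last samples hemolyzed, probably from freezing in transit. Please don't use minus 80 packs for whole blood. Use packs chilled in the fridge, with padding between them and the tubes, in an insulated box. Send on the day of collection, Monday to Wednesday, note the draw time and let us know it's coming."

At your end, load on arrival and spin a little first to check the color. Put a temperature logger in the next box, and if the plasma is pink despite good temperatures, ask about the draw technique. If prompt delivery is difficult, have the clinic load and dry the strips and ship them with desiccant.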